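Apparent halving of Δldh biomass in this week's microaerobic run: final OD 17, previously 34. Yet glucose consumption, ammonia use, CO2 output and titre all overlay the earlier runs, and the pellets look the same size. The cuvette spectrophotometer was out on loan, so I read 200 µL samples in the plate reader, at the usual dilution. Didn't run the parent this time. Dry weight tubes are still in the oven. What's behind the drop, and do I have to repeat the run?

The drop is almost certainly optical path length, and you don't need to repeat the run. In a 96-well plate, 200 µL is only about 0.6 cm deep, against 1 cm in a cuvette, and the instruments collect scattered light differently. Together these readily explain a factor of two, while your matching glucose, ammonia, CO2 and titre point to unchanged biomass.

- Weigh the tubes once they reach constant mass. They should match earlier runs, or roughly 8 to 12 g/L for OD 34.
- When the spectrophotometer returns, read a blanked dilution series on both instruments and convert this week's values, noting the correction. Any fresh culture of the strain will do.

Only if dry weight has also halved would I repeat it, with the parent alongside.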